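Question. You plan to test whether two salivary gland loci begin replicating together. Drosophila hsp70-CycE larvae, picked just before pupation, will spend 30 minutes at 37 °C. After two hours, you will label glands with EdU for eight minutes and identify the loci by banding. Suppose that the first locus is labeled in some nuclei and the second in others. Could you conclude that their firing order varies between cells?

Model answer. Leftover natural replication is the first objection that comes to mind, but little remains so close to pupation.

The weaker point is that a conventional, strong dose is trusted to give the best response. Responses often peak at an intermediate dose, since a larger one also burdens the recipient. Gourd seeds soaked in bacteria carrying a silencing construct, for example, yield fewer silenced seedlings at the customary density than at a lower one, possibly because of stress.

In this experiment the dose is heat, and the response needed is a common start. If nuclei start at different times, a brief label catches one locus in the latecomers and the other in the leaders. A perfectly fixed order would then look variable, so the conclusion does not follow.

This is what 37 °C does to hsp70-CycE glands: entry is held back and spread out, probably because cells take unequal times to restart transcription. The experiment should use 35 °C for 30 minutes, which narrows entry to about 20 minutes. With larvae of the same age recovering at room temperature, dissect at 70, 80 and 90 minutes, label in 4 µM EdU, and fix immediately. Compare the loci only among nuclei showing the same early pattern, beginning with those that have a few dozen bright sites and unlabeled compact bands.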